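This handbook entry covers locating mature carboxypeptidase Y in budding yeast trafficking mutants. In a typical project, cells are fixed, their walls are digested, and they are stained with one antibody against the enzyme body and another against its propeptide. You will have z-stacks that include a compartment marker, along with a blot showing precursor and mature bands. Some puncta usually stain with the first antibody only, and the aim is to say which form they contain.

1. Obtain a strain with precursor but no detectable mature enzyme. A pep4 deletion in the same mutant background is a good candidate, but verify it on a reducing blot. Everything else rests on this control, because a propeptide hidden by folding or a partner looks the same as one that has been removed. A mature band does not resolve this, since blotting denatures proteins and pools all compartments. Adding a protease inhibitor does not guarantee that cleavage stops.

2. Process control and test strains together. Use the same fixation, wall digestion, antibodies and microscope settings on at least three independent cultures, so that handling cannot explain a difference.

3. Quantify how punctate each stain is. Sum the slices, select each cell's cytoplasm without its nucleus, and compute 100 × standard deviation / mean pixel intensity. Dividing by the mean helps you compare stains of unequal brightness.

4. Compute each stain's Pearson correlation with the compartment marker in three dimensions, because projections can overlay separate structures.

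5. Compare the difference between antibodies across strains, using culture means. If the control keeps that difference, it is no evidence of maturation, and subtraction could mislabel every punctum. A difference found only in strains that cleave supports the assignment.

6. Check the reagents on a strain lacking carboxypeptidase Y, since off-target binding can also create puncta. If you express an introduced version, confirm that both antibodies recognize it as well as the native protein.

7. Verify any assignment by blotting the isolated compartment or using a cleaved-end antibody. Masking has been inferred in one mammalian cell background and may not occur in your yeast, and whole-cell blots can miss traces of mature enzyme.

8. Leave the form open if the control is unavailable or shows the mismatch. Record that the puncta hold enzyme with no accessible propeptide epitope, whether mature, masked precursor, or a mixture.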